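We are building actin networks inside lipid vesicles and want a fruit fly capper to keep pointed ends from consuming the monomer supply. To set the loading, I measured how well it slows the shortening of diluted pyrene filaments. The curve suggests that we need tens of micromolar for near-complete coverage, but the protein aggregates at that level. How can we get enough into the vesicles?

You may already have enough. Your curve measures subunit retention, whereas preventing monomer uptake can take around a hundredfold less capper. Only one family is known to me to behave this way, so measure before changing the loading. Mix barbed-end-capped seeds with a series running from low nanomolar to micromolar capper, then start growth with 2 µM pyrene-labeled actin. Fit initial rates, relative to seeds without the fly protein, to r = 1 − A·c/(K + c). Loading a concentration c near ten times the midpoint K should deliver about 90% of the maximal inhibition A.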